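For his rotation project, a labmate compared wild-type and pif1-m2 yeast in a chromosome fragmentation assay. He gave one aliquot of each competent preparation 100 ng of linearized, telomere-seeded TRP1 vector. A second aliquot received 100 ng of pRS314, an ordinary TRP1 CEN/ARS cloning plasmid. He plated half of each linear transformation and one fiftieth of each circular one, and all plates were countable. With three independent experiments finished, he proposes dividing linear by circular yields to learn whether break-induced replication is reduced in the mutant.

A hasty verdict would reject his ratios because pif1-m2 is known for trouble with circular controls, and would send him to repeat sound work. That trouble arises when the circle retains a telomere seed. Such a plasmid can give few or no colonies in this mutant even though it needs no repair, leaving the ratio inflated or undefined.

His circle is pRS314, which has no telomeric sequence. The seed is present only on the linear vector, where it belongs. He also used the same circle for both strains, so their values share a scale. His proposed calculation is right, and he should proceed as follows.

1. Lay out the raw counts by strain and experiment, keeping each linear transformation paired with the control from the same competent preparation.
2. Correct for plating. He should multiply the linear counts by 2 and the pRS314 counts by 50 to obtain total transformants. The DNA amounts were equal, so no adjustment for mass is needed.
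3. Divide total linear transformants by total pRS314 transformants for each preparation. With his plating scheme, the efficiency equals the linear plate count divided by 25 times the control plate count.
4. Divide the mutant efficiency by the wild-type efficiency from the same experiment to express the mutant's relative activity.
5. Report all three relative values with their mean and spread, together with the underlying efficiencies and the name of the control plasmid.

A consistently lower ratio in the mutant would support a defect in break-induced replication, since the control accounts for differences in competence. Some remaining activity would be unsurprising, probably because a little Pif1 still reaches the nucleus in pif1-m2 cells. He needs neither a replacement plasmid nor a new wild-type series before writing this up.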